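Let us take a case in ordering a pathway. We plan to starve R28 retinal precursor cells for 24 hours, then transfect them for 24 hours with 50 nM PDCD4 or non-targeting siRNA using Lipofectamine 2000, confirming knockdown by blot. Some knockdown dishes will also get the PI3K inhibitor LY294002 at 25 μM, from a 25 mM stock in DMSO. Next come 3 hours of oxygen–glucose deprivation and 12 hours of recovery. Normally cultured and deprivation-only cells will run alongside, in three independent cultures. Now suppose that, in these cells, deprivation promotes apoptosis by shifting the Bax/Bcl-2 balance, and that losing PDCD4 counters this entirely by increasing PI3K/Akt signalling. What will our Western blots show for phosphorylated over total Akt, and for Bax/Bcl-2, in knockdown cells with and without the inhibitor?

The inhibitor brings DMSO with it, and we have not listed a solvent-matched dish. However, diluting 25 mM to 25 μM leaves only 0.1% DMSO, which cultured cells generally tolerate well. To mislead us, that trace would have to shut down Akt phosphorylation and undo the protection by itself, which is very unlikely. We can therefore read the blots from the order of the pathway.

Deprivation will raise Bax/Bcl-2 above its level in normally cultured cells, and non-targeting siRNA should leave it about as high. In deprived knockdown cells without inhibitor, we will see higher phosphorylated over total Akt and lower Bax/Bcl-2 than in either deprived control. With LY294002, PDCD4 will remain depleted, but phosphorylated over total Akt will fall sharply, with little change in total Akt. Bax/Bcl-2 will climb back to about the deprived control level, or somewhat higher, since the drug also blocks basal PI3K activity. We lose the benefit of knockdown because we have blocked the downstream step through which all of it passes.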